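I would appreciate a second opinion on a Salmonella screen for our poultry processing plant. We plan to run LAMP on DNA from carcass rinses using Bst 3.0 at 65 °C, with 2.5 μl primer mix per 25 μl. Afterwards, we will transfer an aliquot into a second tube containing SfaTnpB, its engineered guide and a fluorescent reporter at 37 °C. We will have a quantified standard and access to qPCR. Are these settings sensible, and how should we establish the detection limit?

Your settings are sensible. The arrangement that causes trouble is SfaTnpB sharing a tube with Bst 3.0 during amplification. There, a full-strength mix makes product at 54–65 °C without any reporter signal, and the answer is to work at 46–48 °C with less primer. You, however, transfer finished product into a separate reaction at 37 °C. Your nuclease never experiences the hot incubation, so you can choose LAMP conditions to suit the polymerase.

1. Prepare the 25 μl amplification reactions with your planned 2.5 μl primer mix and the supplier's recommended buffer, magnesium, dNTPs and enzyme. Include a positive control, an extraction blank and a no-template control.

2. Amplify at 65 °C for the time recommended for your primers, then inactivate the polymerase at 80 °C for 5 minutes.

3. Cool and briefly spin the tubes. Open them well away from the preparation bench, using dedicated pipettes and filter tips, because stray LAMP product readily causes false positives in later runs.

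4. Add a small, fixed aliquot to the detection mix and follow fluorescence at 37 °C. Carry every control through this stage as well. Choose a reading time and a threshold that separate positives from blanks, and fix both before testing unknowns.

5. Take replicate dilutions of the standard through both stages. Your detection limit is the lowest concentration that meets a detection rate chosen beforehand, commonly 95%. Repeat the series in negative rinse extract to see whether the sample material shifts that limit.

6. Check specificity with DNA from related bacteria such as Escherichia coli and Citrobacter. Then run real rinse extracts alongside qPCR and follow up any disagreements.

Nothing in this design calls for cooler amplification or fewer primers. Go ahead with full-strength LAMP at 65 °C, followed by detection at 37 °C.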